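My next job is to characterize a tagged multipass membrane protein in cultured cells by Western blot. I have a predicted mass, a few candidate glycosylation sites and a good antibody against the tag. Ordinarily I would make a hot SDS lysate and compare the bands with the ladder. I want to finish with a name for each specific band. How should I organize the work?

I need to know which bands depend on my handling before I name any. The ladder cannot tell me that. With HGSNAT overexpressed in HeLa cells, the glycosylated monomer runs below its calculated mass, and a heated direct SDS extract gives mostly a tidy higher band that is probably aggregate. I could easily mistake that for a glycoform. Whether my protein does likewise is something to test.

So I need enough cells for two preparations. Half will go straight into 2% SDS, then into reducing buffer at 65°C. I'll freeze-thaw the rest, ultracentrifuge the membranes, and rotate them overnight at 4°C in 1% dodecyl maltoside. After another spin, supernatant and pellet will each sit overnight in reducing SDS buffer at room temperature. Merely skipping the heat block is tempting, but it is the whole procedure that gives more HGSNAT monomer.

I'll load all three by cell equivalents, using the pellet to account for unextracted protein. An upper band that takes signal from lower ones in the harsh lane goes down as suspected aggregate. One that stays constant gets a glycosidase digest and a matched mock incubation, and I'll call it a glycoform if the bands converge.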